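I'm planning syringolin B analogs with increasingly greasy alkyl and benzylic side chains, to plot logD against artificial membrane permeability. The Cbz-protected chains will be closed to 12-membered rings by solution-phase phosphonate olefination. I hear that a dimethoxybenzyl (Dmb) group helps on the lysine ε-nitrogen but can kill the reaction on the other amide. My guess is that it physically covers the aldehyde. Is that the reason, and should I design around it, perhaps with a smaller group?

Design around the effect, but don't rely on that explanation. Shielding is possible. So is a preference for a chain conformation that keeps the reacting ends apart, and neither has been demonstrated.

The outcome itself is clear for a phenylalaninol-derived precursor: with Dmb on the amide next to the aldehyde, no ring forms and the aldehyde is left over. Whether every side chain behaves that way is unknown, but you would have to build an entire precursor to find out.

The benefit at the ε-nitrogen extends across several side chains of the kinds you want. Expect something like 80–90%, compared with 20–60% for the bare amide. Going smaller is a poor trade, because methyl on that nitrogen helps far less. It would also stay in the product and remove a hydrogen-bond donor, complicating your permeability comparison. Dmb leaves along with Cbz in TFA/thioanisole.

For your series, alkylate the ε-amine with 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol, add the phosphonoacetyl group afterwards, and couple ordinary amino alcohols to that intermediate.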